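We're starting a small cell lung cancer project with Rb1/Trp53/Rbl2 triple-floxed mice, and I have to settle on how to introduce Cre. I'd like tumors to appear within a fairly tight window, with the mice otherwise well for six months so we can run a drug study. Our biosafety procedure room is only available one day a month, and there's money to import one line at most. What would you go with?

I'd use intratracheal Ad5-CMV-Cre. It's the standard route for this model, needs no imported line, and lets you induce a whole cohort on your monthly procedure day.

Infect at 8 to 10 weeks old, starting around 4 × 10^7 PFU in 50 to 75 microliters. Buy one lot, freeze single-use aliquots, and practice intubation with dye beforehand, since uneven delivery widens the tumor window. Allow about 20% extra mice, and confirm containment housing for the days after dosing.

The catch is that these mice often have substantial disease by four to six months. Image by microCT or MRI from about ten weeks and enroll by tumor burden, usually at three to four months. If you need six healthy months after induction, include threefold and tenfold lower doses in your first session, accepting somewhat more variable onset.

Two alternatives are worth considering:

- Ad5-CGRP-Cre is better if a defined neuroendocrine origin matters. It gives fewer, more central tumors, and generally needs more virus and time.
- A neuroendocrine CreER line, such as Ascl1-CreERT2, avoids the biosafety room. However, recombination outside the lung risks thyroid or pituitary tumors that could cut your study short, so I'd reserve it for losing room access.

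If you spend the import money, a Cre-dependent luciferase reporter would be useful for following drug response.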